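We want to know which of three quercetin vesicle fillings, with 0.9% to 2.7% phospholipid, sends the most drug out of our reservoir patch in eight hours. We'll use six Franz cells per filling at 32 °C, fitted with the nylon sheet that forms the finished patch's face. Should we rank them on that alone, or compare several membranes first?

A porous solid lies in the drug's path, and such surfaces can detain what touches them. Some inhibitors, for example, stick to the beads in a protein-binding assay and so seem inactive. Nylon probably detains lipid-rich vesicles too, and can reverse a release ranking while passing free drug normally.

That misleads only when the membrane belongs to the test and is absent from the product. Yours is the face of the patch. Any drug it holds back in the cell is drug the patch would also hold back, and a different order on PTFE couldn't change your answer.

Use the nylon alone, and rank the fillings by cumulative release at eight hours.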